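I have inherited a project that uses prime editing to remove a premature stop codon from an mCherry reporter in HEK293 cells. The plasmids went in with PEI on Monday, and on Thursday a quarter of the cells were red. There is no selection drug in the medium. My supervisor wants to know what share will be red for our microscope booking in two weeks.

My instinct is to say at least a quarter, since daughters inherit the repair. But the red cells probably swallowed the most PEI and DNA, and their neighbors can outgrow them while they struggle. With d doublings lost, a fraction p becomes p/[p + (1 − p)2^d], so a single doubling would leave me about 14%.

I'll warn my supervisor to expect a drop, then run flow every third day until it ends. Toxicity is only the likely explanation, so I'll also sort red and dark cells, rest them, and mix reds equally with dark cells and separately with parental cells. If those ratios hold for twelve days while the original flask slips, delivery is the suspect. Cultures with and without selection for the reporter's marker will check silencing.

For the repeat, I'll pick a milder reagent by its late yield. My fallback is a puromycin-selectable piggyBac editor driven by CAG, because CMV can work poorly once integrated. Weak editing after a week's selection would send me to check editor expression before ordering guides.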